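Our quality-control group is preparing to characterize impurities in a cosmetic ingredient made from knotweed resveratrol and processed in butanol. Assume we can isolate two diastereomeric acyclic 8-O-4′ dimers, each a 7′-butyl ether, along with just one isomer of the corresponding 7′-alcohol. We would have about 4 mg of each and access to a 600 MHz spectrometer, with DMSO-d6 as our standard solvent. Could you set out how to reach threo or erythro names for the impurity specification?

In a matched pair of these dimers, the C-7′ and C-8′ shifts distinguish the isomers even when the proton couplings do not. Your butyl ethers will have practically equal H-7′/H-8′ couplings in DMSO-d6, about 6–7 Hz, so the neolignan rule that threo has the clearly larger value cannot name them. Their ROE correlations may coincide too.

First, prepare the two ethers in DMSO-d6 at the same concentration, and record their carbon spectra with the same temperature, settings and referencing. Take the most care here, as offsets between spectra can be as large as the difference you want. For that reason, avoid fixed ppm thresholds, and consult published shifts only if the solvent matches.

Second, locate C-7′ and C-8′ with HSQC and HMBC. In a butyl ether, C-7′ is downfield of C-8′. The order is reversed in your alcohol, so assign its signals separately.

Third, subtract one ether's shifts from the other's. Expect about 1 ppm at C-8′, the more telling position, and about 0.5 ppm at C-7′. Call the ether that is downfield at both positions threo, and state that this direction is taken from earlier literature assignments.

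Fourth, record both proton spectra in acetone-d6 and read the coupling from the H-8′ doublet. Setting aside a little dry material beforehand saves removing DMSO. Resveratrol-derived alcohols separate in acetone, with threo about 1 Hz higher, though your ethers may not follow suit. A larger value for your threo candidate supports its name, while equal or reversed values leave it provisional.

Finally, keep the lone alcohol out of the comparison. It needs a partner with the same 7′ substituent, and neither ether can serve as one.

List the ethers under their carbon-based names, noting whether acetone supported them. Mark any name for the alcohol as tentative, and pursue an authentic standard or crystal structure for each entry that remains unsettled.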